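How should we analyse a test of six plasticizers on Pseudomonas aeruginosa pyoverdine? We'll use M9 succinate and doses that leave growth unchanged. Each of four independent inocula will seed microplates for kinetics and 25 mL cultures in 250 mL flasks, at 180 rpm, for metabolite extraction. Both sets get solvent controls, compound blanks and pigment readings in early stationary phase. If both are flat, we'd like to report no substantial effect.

Most people would first worry about toxicity distorting the signal, but your doses don't alter growth.

I looked harder at your reliance on two matching negatives, since tests with a common flaw tend to match anyway. Two antibody-based maps of protein binding on DNA, for instance, can omit the same occupied sites. With pyoverdine, the trouble arises when every culture grows in wells, which can hide inhibition, possibly through oxygen limitation. Your extraction cultures, though, are shaken at one-tenth fill. A limitation peculiar to wells can't account for a flat result there, so agreement would be informative.

Analyse as usual. Divide corrected pigment by density, and calculate treated-to-control ratios and confidence intervals within each set, counting the four inocula as replicates. Where both intervals exclude a meaningful change, report no substantial effect under those conditions.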